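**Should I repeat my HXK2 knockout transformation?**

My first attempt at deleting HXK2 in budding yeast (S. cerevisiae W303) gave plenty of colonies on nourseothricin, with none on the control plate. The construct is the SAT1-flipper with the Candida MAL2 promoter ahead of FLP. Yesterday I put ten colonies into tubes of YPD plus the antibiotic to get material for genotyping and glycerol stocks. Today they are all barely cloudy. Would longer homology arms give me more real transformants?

**Best answer**

Hold on to those colonies, because they may well be right. W303 carrying this flipper grows weakly in liquid containing nourseothricin despite growing on drug plates. Your tubes therefore cannot tell you whether targeting worked.

Return to the original plate and restreak onto YPD agar with 10 or 75 µg/mL nourseothricin, at a dose where the candidates grow well and untransformed W303 does not. Once colonies appear at 28–30 °C, rub one from each streak over a postage-stamp area of a new selective plate. A day or two later, lift cells straight into 15% glycerol for storage at −80 °C and into water for your DNA prep. Use selective plates whenever you revive them.

Let PCR across both junctions decide which clones are real. Add a reaction spanning the locus, where a short excision band will reveal cells that have dropped the cassette.

Plain broth is a risky shortcut, as glucose does not fully silence this promoter and marker-free cells can build up. Ongoing excision is also the likely reason for your thin cultures, though that has not been tested.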